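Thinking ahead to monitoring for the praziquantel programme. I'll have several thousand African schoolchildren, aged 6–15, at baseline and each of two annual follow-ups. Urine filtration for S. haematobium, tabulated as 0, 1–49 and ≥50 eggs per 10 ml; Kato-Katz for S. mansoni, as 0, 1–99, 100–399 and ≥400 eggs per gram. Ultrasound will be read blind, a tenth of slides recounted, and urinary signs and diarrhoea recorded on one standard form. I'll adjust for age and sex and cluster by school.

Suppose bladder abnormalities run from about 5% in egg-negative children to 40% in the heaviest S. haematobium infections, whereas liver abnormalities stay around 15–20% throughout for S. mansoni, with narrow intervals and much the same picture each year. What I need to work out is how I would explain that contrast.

The two species have different numbers of intensity classes, and grouping can hide or sharpen a trend. Here, though, both scales run from egg-negative to heavy infection, and S. mansoni has the finer division. Merging any of its classes to make three would still give 15–20%, while the bladder figures would still rise eightfold. The contrast needs explaining by what each measurement reflects.

S. haematobium eggs lodge in the bladder wall and provoke thickening, irregularity and masses fairly quickly. The eggs counted in urine come through that same tissue, and children's lesions largely regress within months of praziquantel. Egg count and ultrasound therefore both describe recent infection, and should track each other at every survey.

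S. mansoni liver disease comes from eggs swept into the portal circulation. Periportal fibrosis develops over years, depends on cumulative exposure and host response, and regresses slowly, so today's stool count is a poor guide to it. Established fibrosis is also uncommon at ages 6–15. Much of the 15–20% is probably mild, nonspecific change or enlargement from other causes, such as malaria, with some contribution from past infection or light infections missed by Kato-Katz.

I would report that current intensity is a good indicator of bladder morbidity in these children but a poor indicator of liver morbidity. Falling egg counts can support a claim of reduced urinary disease, whereas liver benefit needs its own, longer-term assessment.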